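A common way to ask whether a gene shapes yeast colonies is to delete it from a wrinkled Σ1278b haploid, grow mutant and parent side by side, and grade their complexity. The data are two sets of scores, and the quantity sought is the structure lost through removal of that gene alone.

Let W be wild-type complexity, d the deletion's cost, b a background mutation's cost, i their interaction and m the mating-type cost. Treating ordinal scores as roughly additive, the parent scores W − m − b and the knockout scores W − m − b − d − i. Subtraction leaves d + i.

For MLY40α's RIM15 nonsense allele, 1216G>T, b is small, but with tpk2Δ or mga1Δ, i outweighs d. To isolate d, delete the gene in a sequence-verified RIM15⁺ parent, such as MLY41a. Keep mating types matched so that MATα's small, independent cost cancels.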